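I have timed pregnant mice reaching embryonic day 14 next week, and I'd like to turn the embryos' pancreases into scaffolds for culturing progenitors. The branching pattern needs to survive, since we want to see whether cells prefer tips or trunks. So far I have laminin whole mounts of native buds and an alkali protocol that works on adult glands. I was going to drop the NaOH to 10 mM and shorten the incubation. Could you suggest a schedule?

Your schedule needs one addition at the very start, which is a brief crosslink of the intact buds. Embryonic matrix seems to rely on its cells for support, so even your milder alkali is likely to leave a compact lump with interrupted basement membranes. The carbodiimide EDC bonds matrix carboxyls to amines while the branches are still in place. It is thought not to enter intact cells, so they stay removable, whereas an aldehyde would fix their contents.

Keep the buds agitated, and rinse them well with ultrapure water after each of steps 1 to 4.

1. Just before use, dissolve EDC hydrochloride to 5 mM (0.96 mg/mL) in 0.1 M MES, pH 4.7, free of competing compounds such as Tris or EDTA. Give freshly dissected buds five minutes at room temperature. They must not meet solvent, detergent or plain water beforehand.
2. Move them to acetone for 30 minutes, replacing it at 15 minutes.
3. Watch them in 10 mM NaOH and remove them once fully transparent, at around eight minutes.
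4. Apply about 500 U of DNase I for 30 minutes at 37°C.
5. Allow three days of washing in PBS with penicillin and streptomycin, then four hours in medium.

Leave EDC out for a few buds, since the structural evidence is only qualitative. Examine both sets beside native buds, sectioned and whole, for open ductal spaces and unbroken laminin and collagen IV. Also verify that nuclei, cytoplasm and E-cadherin have disappeared. If E-cadherin persists only with EDC, reduce the concentration or time.

Cells placed on top will mostly stay outside, which could confound your comparison of tips and trunks. Agitation or flow might help them enter. Most sulfated glycosaminoglycans will be lost, and neither scaffold stiffness nor progenitor differentiation has been tested, so assess those before interpreting any preference.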